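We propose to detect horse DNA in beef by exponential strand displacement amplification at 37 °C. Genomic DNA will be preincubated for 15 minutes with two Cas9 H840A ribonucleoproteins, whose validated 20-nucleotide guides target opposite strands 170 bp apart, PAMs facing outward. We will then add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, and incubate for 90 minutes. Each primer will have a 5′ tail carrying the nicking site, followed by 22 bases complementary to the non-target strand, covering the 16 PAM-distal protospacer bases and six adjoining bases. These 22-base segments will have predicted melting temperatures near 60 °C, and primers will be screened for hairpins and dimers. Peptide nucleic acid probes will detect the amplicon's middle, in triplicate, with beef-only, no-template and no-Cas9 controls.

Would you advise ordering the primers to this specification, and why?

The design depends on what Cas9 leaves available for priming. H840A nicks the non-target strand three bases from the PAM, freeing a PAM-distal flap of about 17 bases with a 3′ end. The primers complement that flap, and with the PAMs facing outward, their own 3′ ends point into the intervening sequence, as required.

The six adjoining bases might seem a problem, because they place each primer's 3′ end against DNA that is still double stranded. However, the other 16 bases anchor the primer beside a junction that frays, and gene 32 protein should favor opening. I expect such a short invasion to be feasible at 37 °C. That starts linear copying, but exponential growth requires each new strand to bind the opposite primer. Where does that strand end? The polymerase is heading toward the other Cas9, whose guide is paired with the very strand being copied. Cas9 holds its target tightly long after cutting, and nothing in this protocol removes it. If Klenow stops there, the product will end around the inner edge of that protospacer, without the 16 bases that most of the second primer is meant to recognize.

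Only the six adjoining bases would then be left to pair. They are very unlikely to prime at 37 °C with 50 nM primer and abundant gene 32 protein, whatever the melting temperature of the full segment. The reaction risks remaining linear.

I would not order this specification. Keep the tail and the 16 flap-binding bases, but extend each 3′ end into the region between the sites until that extension alone has a predicted melting temperature near the intended 60 °C. Then screen the longer primers again for hairpins and dimers.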